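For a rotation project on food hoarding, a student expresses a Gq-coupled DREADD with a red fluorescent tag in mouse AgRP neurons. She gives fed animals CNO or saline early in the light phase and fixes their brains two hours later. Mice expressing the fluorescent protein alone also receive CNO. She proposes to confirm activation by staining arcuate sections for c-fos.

**1. When can c-fos overlook a working DREADD in these neurons?**

It can do so when the receptor signals through Gs, which can increase CREB phosphorylation and feeding while c-fos stays near baseline.

**2. Does that concern apply to her experiment?**

It does not, because her receptor signals through Gq. That pathway induces c-fos in AgRP neurons and may leave phospho-CREB apparently unchanged.

**3. How should she proceed?**

She should use c-fos as proposed, score the percentage of red cells that are positive in each animal, and test whether CNO-treated DREADD mice exceed both control groups.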